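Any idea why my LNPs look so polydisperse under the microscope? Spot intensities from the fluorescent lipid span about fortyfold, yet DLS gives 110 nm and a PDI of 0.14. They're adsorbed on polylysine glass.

That spread is probably normal. A PDI of 0.14 implies a size standard deviation of roughly 37%, and fluorescence scales with area or volume. Fortyfold in brightness needs only 3.4-fold in diameter if the dye fills the particle, say 50 to 170 nm.

Polylysine can add to this by clustering or deforming LNPs. Dilute tenfold, and if the bright tail shrinks, you had overlaps or surface clusters. Uneven illumination is next, so flat-field correct if spots are dimmer near the edges.

Then compare the width of the cube-root intensity distribution with NTA, which also counts individual particles (use the square root for surface dye). If yours remains much broader, include 0.05 mol% biotin-PEG-lipid and tether through NeutrAvidin on PEG-coated glass.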